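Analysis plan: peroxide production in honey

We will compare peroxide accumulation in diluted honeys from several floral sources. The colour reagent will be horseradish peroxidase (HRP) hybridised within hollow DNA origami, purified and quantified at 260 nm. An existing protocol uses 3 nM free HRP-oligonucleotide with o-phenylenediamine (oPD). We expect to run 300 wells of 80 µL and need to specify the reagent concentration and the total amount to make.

Quantities will remain provisional until we have measured activity per mole of origami against free conjugate. Carrying over 3 nM would treat a DNA concentration as a measure of working enzyme. Open tubes can give only about 20% of the free rate with oPD at pH 5, and less with tetramethylbenzidine, even when four strands are available for capture. Without occupancy data, missing enzyme cannot be distinguished from slowed enzyme. By contrast, turnover in well-loaded closed cages can be around 9–10 times the free value with ABTS at pH 7.5. Experience is inconsistent across laboratories and the cause has not been tested, so neither figure will be presumed to apply here.

1. We will load several independent batches of a design with multiple capture strands. A version lacking those strands will undergo identical processing to reveal free HRP surviving purification.
2. The pilot will cover 0.3, 0.9, 3, 15, 30, 60 and 120 nM origami. The reference will contain 3 nM conjugate plus empty, non-capturing origami. All wells will share the intended oPD, peroxide, pH, salt and solvent conditions.
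3. For each batch, we will subtract blanks, fit the early linear signal and divide the slope by concentration. The origami value divided by the conjugate value is r, which we will report with its spread across batches.
4. The working concentration will be 3/r nM. No loading-efficiency factor will be applied, because r contains it. We will not rely on extra oPD to offset a low r, as it is unlikely to restore the rate.
5. We will verify readable colour in diluted honey at the scheduled endpoint.
6. The main run will require (3/r) × 80 × 300/1000, or 72/r pmol. Pilot and repeat material will be added, and the sum divided by purification recovery to give the scaffold requirement.

Any change of dye, buffer or origami shape will trigger a fresh measurement of r.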